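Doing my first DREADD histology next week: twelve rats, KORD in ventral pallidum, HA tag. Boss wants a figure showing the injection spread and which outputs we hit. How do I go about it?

Stain for HA to map spread, and use anti-GFP for outputs if your construct has the usual separately translated mCitrine, which is dim unstained. HA shows where the receptor sits, so it may miss axons carrying little of it.

1. Perfuse with 4% paraformaldehyde, postfix overnight, sink in 30% sucrose and cut 40 µm coronal sections in six series, from prefrontal cortex through midbrain.

2. Pilot a few sections alongside uninjected tissue. Block in 5% serum with 0.3% Triton, incubate in rabbit anti-HA at 1:500 and 1:1000, plus chicken anti-GFP at 1:1000, for 24 to 48 hours at 4°C, then use fluorescent secondaries at 1:500 for two hours.

3. Stain one series per rat, adding substance P from another host species to define ventral pallidum.

4. Trace labeled cell bodies onto matching atlas plates, blind to behavior.

5. Image mediodorsal thalamus, lateral habenula, lateral hypothalamus, subthalamic nucleus, VTA, substantia nigra and accumbens, keeping settings constant across rats for each region.

6. Build the figure from a representative injection, translucent overlays of all twelve spreads, and output close-ups stating how many rats showed each.

Axonal labeling varies by construct, so compare both stains in a target region in the pilot. If it's weak, use nickel DAB or tyramide amplification on a spare series. Look for branching, beaded fibers as evidence of terminals, since smooth ones may just be passing through, especially in lateral hypothalamus. Don't call HA-negative outputs spared, because systemic salvinorin B also acts at the cell bodies.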